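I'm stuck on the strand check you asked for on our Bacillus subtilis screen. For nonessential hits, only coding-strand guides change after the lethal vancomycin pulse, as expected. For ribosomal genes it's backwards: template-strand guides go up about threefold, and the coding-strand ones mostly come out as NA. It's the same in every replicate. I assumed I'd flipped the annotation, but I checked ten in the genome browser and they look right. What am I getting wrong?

Your annotation is probably right. Coding-strand guides repress strongly, so those against ribosomal genes likely dropped out before the pulse, leaving too few reads to score. Template-strand guides repress weakly, which does little to most genes but can slow growth when the target is as dosage-sensitive as a ribosomal gene, and slow-growing cells survive vancomycin better. That would give you both the NAs and the reproducible enrichment.

The quickest check is to pull the raw counts for those guides in the stock, pre-pulse and post-pulse samples.

- If coding-strand guides are present in the stock but gone before the pulse, they dropped out during knockdown. If dCas9 is inducible, shorten induction or use less inducer.
- If they're already scarce in the stock, suspect constitutive or leaky dCas9 during library growth. Use an earlier stock, or rely on the weaker guides.
- If their pre-pulse counts are healthy, look at how the script assigns NA, especially filters on post-pulse zeros.

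Also check that the threefold rise holds relative to non-targeting controls, using the pre-pulse sample as the baseline. Mild depletion of the same guides in untreated cultures would support slow growth.

To confirm, measure growth rate and CFU survival for two or three template-strand guides individually, alongside a coding-strand guide at low induction. Meanwhile, report the NAs as unmeasured and score the strands separately, so that gene averages don't hide the effect. Score the ribosomal genes from their template-strand guides, labelled as partial knockdowns, and keep those guides out of your negative controls.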